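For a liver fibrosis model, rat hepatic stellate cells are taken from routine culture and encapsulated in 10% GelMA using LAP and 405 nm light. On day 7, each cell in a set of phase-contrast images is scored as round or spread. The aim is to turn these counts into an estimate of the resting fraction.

Equating round with resting would count dead cells as quiescent. Illuminated LAP generates radicals that can kill cells, leaving them round. If a fraction d is dead and a fraction q of survivors is round, total roundness is R = d + (1 − d)q. Thus q = (R − d)/(1 − d), with d measured by live/dead staining.

Lowering d without hindering gelation requires protection inside the cells. Give 5 mM N-acetylcysteine for two hours, wash three times, then harvest and embed promptly. This is a pancreatic cell method, so verify it in liver cells against unprotected controls.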